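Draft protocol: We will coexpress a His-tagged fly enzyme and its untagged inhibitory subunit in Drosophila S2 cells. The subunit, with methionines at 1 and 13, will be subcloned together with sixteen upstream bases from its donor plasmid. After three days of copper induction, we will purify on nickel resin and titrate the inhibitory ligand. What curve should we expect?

Comments: The draft imports sequence ahead of a gene, then selects the product only by its binding. Imported bases can favour a shorter protein, probably through a later translation start, and binding need not distinguish it. Here, losing twelve residues could give a shallow or flat curve that you would mistake for weak regulation in flies.

In mammalian cells, a cloning remnant can leave a well-assembled complex mostly truncated and unregulated. In S2 cells this is only a suspicion, so make the curve interpretable:

1. Reclone without the sixteen bases, using a fly initiation context and the native second residue.
2. Build a control beginning at methionine 13.
3. Compare purified complexes on a gel resolving 1.3 kDa. Intact subunit should run above the control as a single band.
4. Titrate both complexes and enzyme alone. If all three behave alike, check the terminus by mass spectrometry.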